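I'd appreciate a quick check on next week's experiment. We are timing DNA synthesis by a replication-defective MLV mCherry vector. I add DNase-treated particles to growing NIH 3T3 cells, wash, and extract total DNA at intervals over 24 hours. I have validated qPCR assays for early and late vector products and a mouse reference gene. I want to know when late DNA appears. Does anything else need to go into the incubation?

No supplement is needed. Ribonucleotides become a concern when melittin-permeabilized MLV copies its genome in a defined buffer, where dNTPs and IP6 alone can leave synthesis weak and 6.7 mM ATP or CTP restores it. Your vector is inside living cells, whose cytoplasm already supplies millimolar ATP, the other nucleotides and IP6.

Run the time course as planned. Normalize vector copies to the reference gene, and include time-zero and AZT-treated cultures to assess carried-over DNA. Report the first interval in which late product rises reproducibly above those controls.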